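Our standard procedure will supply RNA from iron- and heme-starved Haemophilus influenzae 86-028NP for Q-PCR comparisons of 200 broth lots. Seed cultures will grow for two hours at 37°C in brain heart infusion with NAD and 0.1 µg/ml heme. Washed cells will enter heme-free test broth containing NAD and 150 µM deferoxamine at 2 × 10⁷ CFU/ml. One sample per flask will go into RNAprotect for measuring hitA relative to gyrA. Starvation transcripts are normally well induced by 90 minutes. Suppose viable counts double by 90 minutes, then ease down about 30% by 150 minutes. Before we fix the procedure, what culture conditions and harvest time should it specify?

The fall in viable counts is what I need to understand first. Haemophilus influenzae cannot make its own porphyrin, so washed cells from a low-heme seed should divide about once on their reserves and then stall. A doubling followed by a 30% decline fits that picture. So far I have assumed that running out of heme is simply the starvation I want. But I need cells that are short of heme and still transcribing reliably. Are they in that state at 90 minutes? That is just when net growth stops, and cells can falter before they lose the ability to form colonies. The later deaths therefore cast doubt on the peak sample too. Adding heme to the flasks would alter the broths I am comparing, so any extra reserve belongs in the seed.

The counts take me no further. It has been observed experimentally in this strain, though only qualitatively, that a 0.1 µg/ml seed tends to give RNA too variable for Q-PCR by 90 minutes, and that about 2 µg/ml restores consistency without losing induction. Neither could be deduced, but a few replicate flasks would show both.

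I will specify a 2 µg/ml heme seed, with washing and test broth as written, and harvest at 90 minutes. Since the right dose may vary with the medium, I will first check for sustained counts to 150 minutes and repeatable hitA induction.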